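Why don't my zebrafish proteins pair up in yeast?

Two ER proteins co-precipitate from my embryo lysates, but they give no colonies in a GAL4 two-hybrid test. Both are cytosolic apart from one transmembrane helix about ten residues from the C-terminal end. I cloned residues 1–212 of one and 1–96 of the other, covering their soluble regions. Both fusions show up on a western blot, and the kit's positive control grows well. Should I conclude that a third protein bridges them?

Not yet, because you may have cut off what they need to bind. Tail-anchored ER proteins can give selective GAL4 signals with their helices attached and lose them completely when trimmed. Reclone both at full length, keeping the native stops and putting the GAL4 domains on the N-terminus. Treat those as your main test. Plate intact, mixed and doubly shortened pairs together, swapping bait and prey, with empty vectors and an unrelated tail-anchored ER protein as negatives. Experience with this is limited and largely from plants, but those plates will show whether truncation explains your result.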